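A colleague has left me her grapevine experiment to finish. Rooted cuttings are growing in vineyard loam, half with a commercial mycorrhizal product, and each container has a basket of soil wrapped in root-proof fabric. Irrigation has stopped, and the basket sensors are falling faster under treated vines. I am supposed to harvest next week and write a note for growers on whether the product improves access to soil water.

First I must find out how this loam drains toward drier soil with and without the fabric, with no fungus present. Drying may break contact around the baskets and lock water inside. Hyphae crossing that break would produce these very sensor trends, even if they added nothing in a continuous vineyard soil. The evidence for this comes from hardly any soils, so I need my own test.

I'll fill replicate rings to 5 cm at container density, putting fabric halfway up in half of them. Once they are saturated, each gets one tensiometer 1.25 cm above halfway and another equally far below. I'll leave the tops open, log the heads and take weights twice a day.

Conductivity follows from K = q/(Δh/Δz − 1). My q is half the evaporated volume per unit area and time, Δh is the deeper matric head minus the shallower, and Δz is their separation, both in centimetres. Wider head differences with fabric at like flux mean a barrier, even if retention looks identical. No effect over the vines' whole drying range means no correction.

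At harvest I must sample around the baskets as well as within them, since treated vines could have dried everything more. The retention curve turns each surrounding moisture into a head. Using that as the shallow reading, I'll look up the deep reading in both sets of rings and change those back to moisture, labelling any beyond sensor range as extrapolated.

Untreated baskets ought to resemble the fabric rings. If treated baskets simply resemble the plain rings, I'll write that no extra depletion was detected. They must be drier still to suggest more, after allowing for scatter and unequal distances and drying speeds.

I'll also cut intact cores from both groups, remove the fabric, and measure retention and conductivity, comparing at the same head and the same moisture. The baskets might be hiding a real improvement in soil structure.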